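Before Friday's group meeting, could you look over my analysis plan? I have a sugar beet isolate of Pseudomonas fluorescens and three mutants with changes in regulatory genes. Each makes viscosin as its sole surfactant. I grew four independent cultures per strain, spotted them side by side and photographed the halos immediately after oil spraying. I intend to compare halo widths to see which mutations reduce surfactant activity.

Go ahead as planned. Halo rankings become doubtful when strains make different surfactants, because a less mobile one may stay near the colony and be underrated. Such comparisons call for a drop-spreading assay on colony extracts too. All your strains make viscosin alone, so that source of bias is absent.

Measure from colony edge to halo edge and compare each mutant with the parent across your four cultures. Treat differences within replicate error as ties. Report consistently narrower halos as reduced activity, without converting the widths into viscosin concentrations.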